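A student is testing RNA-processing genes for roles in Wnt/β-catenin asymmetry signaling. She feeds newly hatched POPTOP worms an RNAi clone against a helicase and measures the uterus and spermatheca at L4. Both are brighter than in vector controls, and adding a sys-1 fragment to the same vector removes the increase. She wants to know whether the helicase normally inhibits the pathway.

**1. Do her observations identify an inhibitor?**

They do not. At this site and stage, the multicopy reporter can gain intensity when nuclear POP-1 rises. Loss of the activator LIT-1 impairs POP-1 export yet roughly doubles or triples fluorescence. A requirement for SYS-1 does not prove that the array mirrors natural targets.

**2. What should she measure next?**

She needs localization and an independent output. She should image GFP::POP-1 and LIT-1::GFP in the same organs, then count seam cells against the normal 16 per side. For the counts she should feed mothers, using milder RNAi if necessary, because later treatment can miss fate changes. Since laboratories have obtained mixed results, she should also check whether a temperature-sensitive lit-1 mutant, shifted for its final day, brightens in her hands.

**3. What would more nuclear POP-1 and fewer seam cells mean?**

The helicase would probably be restraining POP-1 and might promote signaling, reversing her initial idea. The inference is tentative because seam cells lie outside the gonad. Without corroboration, she should leave the gene unclassified.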